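Virologists might reasonably assume that an HIV integrase mutant that folds well but cannot bind RNA reveals what RNA binding does. However, the same residues also hold the host protein INI1. Both interactions disappear, so the resulting defects cannot be assigned to either.

Serologists face similar trouble when they identify antibodies by plugging a hole in the sugar covering of HIV's envelope. The mutation at position 289 also shuts out antibodies to an adjacent patch, inflating the hole's share. In both cases, a supposedly selective tool hits two targets.

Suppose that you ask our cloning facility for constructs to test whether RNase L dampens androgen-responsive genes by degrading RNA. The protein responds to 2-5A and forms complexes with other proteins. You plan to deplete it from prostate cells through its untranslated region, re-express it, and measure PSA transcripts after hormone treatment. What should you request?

You need to take away one activity while sparing others built into the same molecule. Whatever else is lost will make that activity look more important. Here cleavage stands where RNA binding or the sugar hole stood, and protein interactions are the possible second target, although no overlap has been mapped.

The standard nuclease-dead mutant, R667A, expresses well and fails to suppress androgen signalling, yet the inactive activator-contact mutant Y312A suppresses it fully. Request both, plus wild type and the nuclease-free fragment 1–335. Equalise expression, and test ribosomal RNA cleavage after 2-5A transfection in cells without endogenous activity. If any confirmed inactive construct rescues, don't claim that catalysis is required, however many others fail.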